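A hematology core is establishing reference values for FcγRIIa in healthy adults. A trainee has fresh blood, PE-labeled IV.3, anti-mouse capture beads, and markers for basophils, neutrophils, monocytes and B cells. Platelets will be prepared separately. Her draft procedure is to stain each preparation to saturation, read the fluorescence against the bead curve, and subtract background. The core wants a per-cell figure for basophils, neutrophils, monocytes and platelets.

**Question 1. Which figure is most likely to be wrong, and why?**

The basophil figure is most at risk. Saturating IV.3 also binds FcγRIIb, giving an apparent count of about IIa + f × IIb, where f is the fraction of IIb bound. Taking rough guides of 8,000 IIa and 95,000 IIb sites, an illustrative f of 0.1 gives 17,500, about double the true value. Monocytes and neutrophils carry mostly IIa and should shift little, while platelets lack IIb. Diluting IV.3 loses real IIa signal, and neither generic Fc block nor background subtraction removes the cross-reaction.

**Question 2. How should she stain and calculate?**

She should block FcγRIIb in every leukocyte tube used to count FcγRIIa. Washed cells stay on ice in azide-containing buffer and first receive a validated Fc block, such as Human TruStain FcX. She then adds unlabeled aglycosylated 2B6 (N297Q) at 10 µg/mL for about 15 minutes. Saturating IV.3-PE and the markers follow, with no wash between, for about 20 minutes before a cold wash. The platelet preparation needs no 2B6, and any tube measuring FcγRIIb itself must go without it.

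In each experiment she stains beads with the same IV.3 concentration, having established saturation on both cells and beads. She fits log binding capacity against log fluorescence, converts the cell signals, and subtracts the converted fluorescence-minus-one value. She reports antibody-binding sites per cell, since bivalent binding can understate receptor numbers by up to twofold.

**Question 3. How can she tell whether this holds in her core?**

Results from different laboratories disagree, so she should split a sample and stain with and without 2B6. B cells should drop to near background and monocytes should barely move. Residual B-cell staining calls for more 2B6. The basophil difference estimates the actual inflation. A second pair of tubes, with and without Fc block, shows whether her product competes with detection.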